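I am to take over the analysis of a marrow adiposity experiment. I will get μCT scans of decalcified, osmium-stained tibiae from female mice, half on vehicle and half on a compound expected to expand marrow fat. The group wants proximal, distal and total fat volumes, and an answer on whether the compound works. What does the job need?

Before thresholding anything, I need to know which bones have a ruptured proximal cortex. Those underreport proximal and total fat, sometimes enough to mask a large response. Bright distal staining cannot reassure me, because that region shows no detectable loss.

However the set was kept or shipped, I will hide the group labels, adjust contrast until the cortex shows and search each proximal shaft for breaks in cross-section. Next I will compare ruptured with intact bones, region by region, within each treatment. My proximal and total results will rest on the intact ones.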